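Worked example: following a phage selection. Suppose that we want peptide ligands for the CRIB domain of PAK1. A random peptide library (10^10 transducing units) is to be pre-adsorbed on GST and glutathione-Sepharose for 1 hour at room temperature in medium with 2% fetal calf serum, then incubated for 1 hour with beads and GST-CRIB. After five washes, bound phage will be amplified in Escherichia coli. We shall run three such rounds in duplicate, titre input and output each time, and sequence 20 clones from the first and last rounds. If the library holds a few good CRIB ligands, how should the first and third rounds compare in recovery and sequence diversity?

Your output titre counts any infective phage left on the beads, whatever held it there, so binders to GST or Sepharose could mimic success. To take over, they would have to escape pre-adsorption in every round and still be retained about as well as the CRIB ligands. Depletion is never complete, but it repeatedly penalises those clones, while serum and five washes reduce weak sticking. With good ligands present, they are more likely to be a minority.

Sticking through the coat is different because all clones share essentially the same coat. It sets a background recovery without favouring particular inserts. If there were no ligands at all, you would expect low, roughly flat recovery and mostly unrelated sequences. Faster-growing clones could produce some repeats, but growth alone would not raise the fraction recovered from the beads.

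The third round should therefore show clearly higher recovery and lower diversity. As rough estimates, the first round might return a millionth to a ten-thousandth of the input, mostly background, with all 20 sequences different. By the third, the output-to-input ratio should be tens to a thousand times higher, and the 20 clones should be dominated by a few repeated peptides or a shared motif. The duplicates may agree on the motif without yielding identical clones, since rare ligands can be lost in the first round. Before naming an individual peptide as a CRIB ligand, compare its recovery on GST-CRIB and GST alone, alongside insertless phage.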